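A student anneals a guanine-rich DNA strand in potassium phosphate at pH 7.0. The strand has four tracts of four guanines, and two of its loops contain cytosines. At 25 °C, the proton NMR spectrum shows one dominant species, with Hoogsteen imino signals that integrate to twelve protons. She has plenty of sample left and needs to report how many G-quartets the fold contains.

**1. Do twelve protons establish three quartets?**

No. Loop cytosines may pair and stack on an outer quartet. Pairing raises their pKa, and exchange between protonated and neutral pairs can broaden all four neighboring guanine iminos into the baseline near pH 7. Four quartets would then give twelve protons too.

**2. What should she measure next?**

She should titrate the same folded sample, recording at 25 °C near pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4. Reannealing between points could change the conformer mixture. Cooling is no substitute, since loop motion may persist even below freezing. Where imino intensity is fullest, probably below pH 6, the quartet count is A/(4a). Here A is one conformer's total Hoogsteen imino area, and a is its average resolved one-proton area.

**3. When does that count apply at pH 7?**

It applies only if the fold survives titration, so the aromatic fingerprint and conformer ratios must persist. A new peak set suggests refolding. Evidence for this signal loss is narrow and its mechanism is inferred, so she should confirm each quartet through cyclic H1–H8 NOEs.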